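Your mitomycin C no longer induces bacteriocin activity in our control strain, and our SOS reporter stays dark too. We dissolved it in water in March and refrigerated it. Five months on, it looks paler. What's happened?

Your mitomycin C has almost certainly degraded. In water it is only dependable for a week or two in the fridge, and light or slight acidity speeds its breakdown. Unbuffered water is often acidic enough to matter. The fading colour and dark reporter both fit, as there is too little active drug left to trigger the SOS response.

Dispose of the old solution as cytotoxic waste and start from fresh powder. Dissolve it in the vial to avoid handling dust, at about 0.5 mg/ml in sterile water or neutral buffer. It should look blue-violet. Refrigerate it in the dark and use it within a week. For longer storage, make single-use aliquots in DMSO and keep them at minus 80 °C.

To confirm, split an early exponential culture of each strain, at an OD600 of about 0.3, between fresh stock, old stock and solvent alone. Use your usual dose, typically 0.5 to 2 µg/ml. Expect reporter signal within one to three hours and bacteriocin activity by four to six.

If fresh drug also fails, try a brief UV exposure or subinhibitory ciprofloxacin. A response points to the mitomycin powder or dose, while no response means checking your assay and restreaking from frozen stocks. Revisit any weak or negative results since spring, as the potency will have fallen gradually.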